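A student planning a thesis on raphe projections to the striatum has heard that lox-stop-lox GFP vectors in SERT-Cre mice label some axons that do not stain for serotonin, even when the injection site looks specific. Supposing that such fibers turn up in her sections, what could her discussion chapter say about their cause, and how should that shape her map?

A green axon records only that its parent cell made GFP. That can happen through Cre in a serotonin neuron, through off-target Cre, or without Cre, since these vectors do leak. Staining then misses any serotonin axon whose signal is too faint. The possible contributions in a field are therefore:

GFP-only axons = weakly stained serotonin axons + other axons labeled by leak + other axons labeled by off-target Cre.

Cell-body counts supply none of these terms, because they do not show where each cell projects. Identity must thus be established in each field, by co-staining for GFP and serotonin or SERT and following both through successive confocal planes.

Removing Cre isolates leak. She should inject several Cre-negative mice, matching lot, dose, survival and staining, with beads to confirm placement. Long green axons would show that leak can contaminate the fields they reach. Consistently local or absent labeling would point to the other two terms.

Without those controls, she should write that leak probably contributes and weak staining may too, report GFP-only fibers as unconfirmed, and map only confirmed fields.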